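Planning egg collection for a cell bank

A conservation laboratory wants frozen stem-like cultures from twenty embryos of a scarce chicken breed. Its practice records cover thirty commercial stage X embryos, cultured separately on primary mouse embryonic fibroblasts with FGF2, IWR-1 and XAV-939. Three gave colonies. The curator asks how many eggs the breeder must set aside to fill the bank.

Such counts arise when each embryo's cells either form colonies or differentiate in their well, so they reflect the feeder as well as the egg. In this medium, primary fibroblasts let most chicken cells differentiate. On the STO mouse line, roughly three quarters or more of embryos can be expected to succeed. Extrapolating the practice rate would demand 200 scarce embryos where about thirty might suffice.

Measure the rate again before collecting. Inactivate STO with 10 µg/mL mitomycin C for two hours, wash, and plate on 0.1% gelatin a day before use. Using spare eggs, seed one dissociated area pellucida per well with both inhibitors and 4 ng/mL FGF2. Feed daily and passage onto fresh STO after two to three days.

Efficiency is the number of embryos giving stem-like colonies divided by the number seeded. Divide twenty by this fraction, then allow for infertility and handling losses. Leave a margin, since evidence across breeds is lacking.

Freeze early and test thawed samples, because these cultures last only several passages. Banking them does not establish that they could restore a flock.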